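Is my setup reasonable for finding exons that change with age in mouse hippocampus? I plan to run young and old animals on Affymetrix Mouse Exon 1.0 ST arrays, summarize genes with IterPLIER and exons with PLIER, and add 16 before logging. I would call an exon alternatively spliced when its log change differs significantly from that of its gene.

Test it first. On human exon arrays, that setup artificially makes about 90% of significant exons look skipped in up-regulated genes, and about 95% look included in down-regulated genes. Mouse data need their own check.

Correlate exon-minus-gene log2 change with gene change, and count calls by gene direction. Near -0.4 or stronger, with lopsided counts that reverse, redo both levels with RMA, without an offset, and recheck. Within about 0.1 of zero, with balanced counts, keep your setup. I would start with RMA anyway, run this check, and confirm the hippocampal hits by RT-PCR.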